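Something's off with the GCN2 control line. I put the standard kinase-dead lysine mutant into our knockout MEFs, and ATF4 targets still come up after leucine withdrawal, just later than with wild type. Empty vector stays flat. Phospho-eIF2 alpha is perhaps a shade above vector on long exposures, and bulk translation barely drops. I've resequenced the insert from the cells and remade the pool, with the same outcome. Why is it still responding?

Your mutant is probably not completely dead. Lysine substitutions, especially to arginine, can leave residual activity, and a little phospho-eIF2 alpha can induce ATF4 without appreciably slowing bulk translation. That fits the delay and the flat vector control. To size that faint signal, run it beside starved wild-type lysate diluted into starved vector lysate, down to a few percent.

Make a catalytic aspartate mutant (HRD or DFG motif), alone or combined with the lysine change, and compare leucine withdrawal time courses at matched, near-endogenous expression, since overexpression magnifies leakiness. If it stays flat, make it your inactive control. Meanwhile, treat the existing line with a GCN2 inhibitor, and separately with 200 nM ISRIB. Loss of induction with both supports residual catalysis. Titrate the inhibitor, because low doses can paradoxically activate GCN2.

If the double mutant still responds, consider a noncatalytic role or help from another eIF2 alpha kinase, which ISRIB would block but GCN2 inhibition should spare.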